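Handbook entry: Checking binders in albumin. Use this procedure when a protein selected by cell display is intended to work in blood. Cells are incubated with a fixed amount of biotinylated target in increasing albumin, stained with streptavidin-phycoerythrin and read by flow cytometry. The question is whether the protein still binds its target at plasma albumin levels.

The series reaches hundreds of micromolar albumin, which can brighten target binders while non-binders stay at background.

1. Include an unrelated binder of the same target that does not bind albumin, because negative controls cannot reveal this rise.
2. Run it at every concentration from zero to 600 µM. Evidence for the effect is limited, so measure it locally.
3. Judge the candidate against that curve, since the no-competition baseline may climb. With flat negatives, a shared rise means retained binding. A candidate lagging behind may be partly competed.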